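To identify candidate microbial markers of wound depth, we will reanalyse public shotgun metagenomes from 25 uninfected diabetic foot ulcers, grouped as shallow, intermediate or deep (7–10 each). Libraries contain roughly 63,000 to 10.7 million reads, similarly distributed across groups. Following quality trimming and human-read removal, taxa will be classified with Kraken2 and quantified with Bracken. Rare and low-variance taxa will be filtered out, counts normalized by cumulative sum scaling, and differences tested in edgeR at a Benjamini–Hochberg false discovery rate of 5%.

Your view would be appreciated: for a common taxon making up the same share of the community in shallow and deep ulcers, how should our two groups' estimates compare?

I start with where these tools came from. Cumulative sum scaling was developed for sparse marker-gene counts, and edgeR for RNA sequencing. Between them, they assume enough informative reads per sample and a background of features that behaves comparably across groups. Do ulcer metagenomes offer that?

My first concern is usable depth. The libraries span about 170-fold, and wound samples can be mostly human DNA. If the smallest were 95% human, roughly 3,000 reads would remain. Yet a taxon at 5% would still get about 150 of them, with counting error near 8%, which is small beside the usual variation between patients. Rare taxa would drop out, but I am being asked about a common one. Library sizes are also similarly distributed across groups, so their spread should mainly add noise. Even if deep ulcers yielded somewhat more human DNA, removing it would reduce precision without itself changing microbial shares.

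Then I wonder about the scaling factor. It sums counts up to a chosen quantile, so it depends on the low-abundance tail. If that tail differed consistently between shallow and deep ulcers, an unchanged taxon could appear to shift. To produce a false discovery with only seven to ten variable ulcers per group, though, the shift would probably need to be severalfold. Nothing given suggests that, and matched sequencing depths remove the most obvious technical cause. I can check cheaply by comparing microbial read totals and plain Bracken proportions across groups, while making sure edgeR doesn't normalize the data twice.

I therefore expect similar estimates in shallow and deep ulcers, with a log fold change scattered around zero and, most likely, no significant difference at the 5% false discovery rate. The group means may differ noticeably by chance, but I see no reason to predict a bias in either direction.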